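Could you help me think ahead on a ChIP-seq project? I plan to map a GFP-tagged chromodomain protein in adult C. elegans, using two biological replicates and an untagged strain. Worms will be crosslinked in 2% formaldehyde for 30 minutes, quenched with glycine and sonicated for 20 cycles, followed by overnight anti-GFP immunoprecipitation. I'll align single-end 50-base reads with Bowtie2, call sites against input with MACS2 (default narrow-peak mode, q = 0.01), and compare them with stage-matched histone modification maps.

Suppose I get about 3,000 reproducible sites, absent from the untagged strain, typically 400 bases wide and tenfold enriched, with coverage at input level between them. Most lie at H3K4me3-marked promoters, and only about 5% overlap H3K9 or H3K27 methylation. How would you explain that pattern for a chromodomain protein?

My first question is whether the peak caller could have created this pattern. MACS2's narrow mode was built around transcription factors and assumes compact sites on a low background, whereas many chromodomain proteins coat kilobases of chromatin. It could therefore report local summits within broad domains. But I would then expect raised coverage between peaks, and yours falls to input level. Broad calling might merge neighbours, but it would not turn isolated, tenfold peaks into heterochromatic domains.

Next I wonder about the material. ChIP was developed on fairly uniform cells with readily accessible chromatin, while adult worms have a cuticle, mixed tissues and a large germline. Uneven fixation and shearing can favour open promoters, and highly occupied promoters turn up in many unrelated worm ChIPs. Input and the untagged strain account for most shearing bias and antibody background. They leave open incidental crosslinking of the tagged protein, which I would worry about for weak peaks confined to the busiest promoters. It is a less likely explanation for 3,000 reproducible sites at tenfold enrichment, although a nuclear GFP control would help before building a story on any one such promoter.

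So is the result biologically odd? I don't think so. HP1 and Polycomb make me associate chromodomains with repression, but the fold recognises a range of ligands. Human CHD1's tandem chromodomains bind H3K4me3, and other family members belong to acetyltransferase complexes at active genes.

I would read this as a protein that binds focally at active or poised promoters, with little association with H3K9- or H3K27-methylated chromatin in adults. It could recognise H3K4me3 or another promoter mark, or be recruited by a partner. Overlap alone cannot distinguish these, so I would next test histone peptide binding and repeat the ChIP with a mutation in the chromodomain's binding pocket.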